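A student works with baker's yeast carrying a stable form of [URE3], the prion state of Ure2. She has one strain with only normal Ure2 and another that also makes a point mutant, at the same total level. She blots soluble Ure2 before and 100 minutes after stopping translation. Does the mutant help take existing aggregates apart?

**1. Must soluble Ure2 rise if it does?**

No. Aggregates can keep capturing monomer after synthesis stops, so extra release may merely cancel a fall.

**2. What should she calculate?**

She should divide soluble signal after by soluble signal before in replicate cultures, then test whether the mutant's ratio exceeds the wild-type ratio. It need not exceed 1.

**3. What else is required?**

Inhibiting Hsp104 with 3 mM guanidine hydrochloride must significantly lower the mutant's ratio, restoring the decline. This logic comes from Sup35, so she must establish Ure2's own baseline and guanidine response.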